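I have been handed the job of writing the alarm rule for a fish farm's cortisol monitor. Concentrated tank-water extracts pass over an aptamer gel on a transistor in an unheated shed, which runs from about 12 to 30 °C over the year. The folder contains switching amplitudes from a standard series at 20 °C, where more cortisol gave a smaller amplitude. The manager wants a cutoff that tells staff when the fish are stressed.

I should calibrate across the shed's temperatures before setting any cutoff. Temperature can apparently change how an aptamer refolds, silencing or reversing its signal while cortisol still binds, so an alarm on falling amplitude could miss summer stress entirely.

I will titrate replicate gels and nonspecific DNA controls at 12, 18, 21, 25 and 30 °C, recording signed changes from each temperature's blank. Reversal is known from very few aptamers, so I need this check. If the response stays strong with one sign, I will set cutoffs by temperature. Otherwise, I will thermostat away from the null.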